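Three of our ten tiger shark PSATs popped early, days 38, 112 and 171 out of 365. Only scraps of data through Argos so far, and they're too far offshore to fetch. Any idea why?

My best bet is attachment failure, with the dart working out or the tether wearing through, which is common on tiger sharks. Such scattered dates argue against a shared programming error. Next come a constant-depth release triggered by a live shark staying shallow, or an emergency release on a very deep dive. Death is possible, but day 38 is already late for capture mortality.

Let the tags finish transmitting, usually one to three weeks, then ask the manufacturer for the release reason, pin status and final depths. Normal diving followed by floating before release was triggered means the tag came off. Release during continued swimming points to the settings, while a broken pin suggests mechanical damage. A descent followed by days on the bottom, or sinking through the depth limit, suggests death.

For shedding, seat the dart between the dorsal fin's basal cartilages, tug test it, keep the tether short and abrasion resistant, and apply approved antifouling clear of the sensors. For false triggers, narrow the constant-depth band and lengthen the delay, keeping the crush protection on. For deaths, shorten hooking and handling times.

If the scraps never settle it, report those fates as unknown. Next time, consider 180-day deployments, or fin-mounted SPOT tags if you mainly need positions.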